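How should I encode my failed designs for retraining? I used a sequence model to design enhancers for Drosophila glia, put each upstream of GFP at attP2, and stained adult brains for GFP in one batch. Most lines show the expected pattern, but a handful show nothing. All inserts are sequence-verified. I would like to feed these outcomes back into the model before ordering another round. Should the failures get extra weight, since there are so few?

Most people would label the dark lines zero and upweight them. But a zero tells the model that glia were present and did not use the enhancer, and you have not checked the first half of that claim. A line whose glia are missing or have changed identity can also be dark, whatever its landing site, sequence check or sister lines show. Upweighting it could steer the model away from functional sequences.

Settle the labels first. Co-stain about ten age-matched brains per dark line for GFP and Repo, a glial marker independent of your construct. Include a positive line to define normal Repo intensity and cell distribution, and image the full depth of the target region.

Assign one for GFP in Repo-positive cells, and zero only for normal Repo without GFP. If both signals are missing, restain to check for technical failure. Lines that still lack both are inconclusive, so withhold them from activity training and flag them for a possible harmful phenotype. Keep them in the denominator when reporting your design success rate.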